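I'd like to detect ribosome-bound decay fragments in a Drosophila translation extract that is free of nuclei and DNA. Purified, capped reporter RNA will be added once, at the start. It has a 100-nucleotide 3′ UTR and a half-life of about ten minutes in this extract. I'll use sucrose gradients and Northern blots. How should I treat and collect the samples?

Resolving fragments from intact RNA is a common concern, but your short UTR avoids the difficulty that long ones create.

You are seeking transient products beside their parent molecule, and these stay overshadowed whenever the parent is continually replaced. In cells, transcription does this, so one blocks it for about a half-life before freezing ribosomes with emetine. Your reaction has no template and receives just one dose of RNA. Nothing replaces a transcript once it decays, and a transcription inhibitor would have nothing to act on.

Run an ordinary time course. Take aliquots at, say, five, ten and fifteen minutes, arrest elongation with emetine, chill them and load 15–40% gradients. Probe the two ends of the coding region separately. Decay travelling 5′ to 3′ behind ribosomes should give shortened polysomal species detected by the 3′ probe alone.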